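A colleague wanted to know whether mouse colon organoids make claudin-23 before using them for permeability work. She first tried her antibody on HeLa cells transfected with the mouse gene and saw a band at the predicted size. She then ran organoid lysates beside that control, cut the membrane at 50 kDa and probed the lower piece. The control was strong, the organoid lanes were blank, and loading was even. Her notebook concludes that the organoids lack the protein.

The conclusion is premature, because the protein may be on the upper piece. Native claudins can stay assembled in SDS, so a transfected control cannot establish their position. Human claudin-23 can run near 130 kDa in colonic cells despite a 32 kDa monomer, though its position in mouse organoids needs its own check. She should probe an intact membrane spanning about 15 to 250 kDa, comparing control organoids with equally differentiated knockout organoids or two independent knockdowns. The bands that fall with depletion are the ones to measure, whatever their size.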